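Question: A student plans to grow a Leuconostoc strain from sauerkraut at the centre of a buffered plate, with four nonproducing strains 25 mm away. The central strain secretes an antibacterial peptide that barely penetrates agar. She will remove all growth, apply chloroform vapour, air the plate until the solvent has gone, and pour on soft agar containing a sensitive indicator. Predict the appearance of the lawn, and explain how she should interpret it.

Model answer: Residual chloroform might be expected to harm the indicator, but the airing removes it. More important is that a substance confined near a surface will be covered by moving liquid. Adhesion sufficient for preparation can fail on immersion, leaving material somewhere other than where it was laid down. Fresh molybdenum disulfide coatings on filters, for example, can peel away and float in water, probably through insufficient contact with their backing.

The peptide here is a similarly exposed coating. Diffusion alone predicts a tight central disc, but any peptide picked up by the soft agar could act farther out, making a nonproducer seem inhibitory or the producer unusually potent.

I would therefore sketch clearing over the central footprint, possibly with irregular streaks and disconnected patches, some reaching the outer strains or beyond. Some poorly diffusing Bacteroides peptides give this pattern, apparently through transport by the overlay. It remains a possibility to test for Leuconostoc, and 25 mm cannot be assumed safe.

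She should treat outlying gaps as potentially real activity, without assigning them to the closest strain. She should mark the footprints beforehand and prepare additional plates carrying the producer alone, poured from different directions. Streaks aligned with each pour would support displacement, whereas similar gaps on producer-free plates would indicate faulty overlays.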